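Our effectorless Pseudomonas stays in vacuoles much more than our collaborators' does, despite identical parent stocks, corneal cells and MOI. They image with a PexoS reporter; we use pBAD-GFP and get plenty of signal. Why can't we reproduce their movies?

My best bet is the labels, which have opposite biases. Inducing pBAD-GFP with arabinose can reduce type III secretion and cytosolic spread, however good the signal looks. An effectorless strain still relies on the secretion apparatus to leave vacuoles, so your label may be keeping it there. Meanwhile, PexoS lights up only bacteria with secretion switched on, which are mostly the ones that escape. You also see the vacuolar, secretion-off population that is dark in their movies.

The quickest test is to put their plasmid into your strain in place of pBAD-GFP and run it beside yours, with and without arabinose. At about six hours, fix and stain with an anti-Pseudomonas antibody before and after permeabilization, in two colors, to see all intracellular bacteria independently of GFP. Less spread in the induced pBAD wells implicates induction. If you're just watching different bacteria, the antibody patterns will match, and the PexoS wells will contain GFP-negative vacuolar bacteria. Your collaborators could do the same stain without waiting for a shipment.

The induction effect may vary with strain and construct, so also grow your wild-type parent with and without pBAD-GFP, each with and without arabinose. Trigger secretion with 2 mM EGTA and compare precipitated supernatants on a gel, normalized to culture density.

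If the labels don't explain it, I'd check these in order:

- Your bacteria may be inducing secretion less often. Copy their inoculum preparation, including plate versus broth and growth phase, and their infection medium, since calcium and serum affect induction. Compare the PexoS-positive fraction with and without EGTA, and return to the frozen stock if yours responds poorly.
- Your timing may favor vacuoles. Cells with cytosolic bacteria can die, admit antibiotic or detach, so late arabinose induction leaves you watching the survivors. Match the antibiotic schedule and imaging window, and include propidium iodide.
- The mutants may differ if they were built separately, even from the same parent. Swap strains, and sequence them if the behavior follows the strain.

For future movies, use PexoS-GFP, reserving pBAD-GFP for exsA mutants, which can't activate it. A constitutive red marker lets you see both populations in the same cell, though killed bacteria stay red too. Agree on scoring, ideally the fraction of living infected cells with vacuolar, cytosolic or mixed bacteria at a fixed time. If visibility alone explains the difference, both labs' existing data stand, provided each says which population it measured. If induction reduces spread, repeat your key experiments with their reporter.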